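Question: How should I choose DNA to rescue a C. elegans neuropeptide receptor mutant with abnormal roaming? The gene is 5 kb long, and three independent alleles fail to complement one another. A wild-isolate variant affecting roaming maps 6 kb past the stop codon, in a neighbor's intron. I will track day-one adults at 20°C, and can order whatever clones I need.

Best answer: You have a landmark outside the gene, and it would be easy to treat it as a boundary. But genetic mapping sees only differences, leaving shared control sequences invisible. Your intronic variant suggests long-range regulation without saying how far it reaches. A clone ending just past it could leave roaming uncorrected and cast doubt on a sound candidate.

Rescue may need far more than the mapped region, probably for remote enhancers or protection from silencing. Begin with overlapping fosmids giving about 25–40 kb on both sides, a rough guide drawn from a single locus. Include the entire neighbor, and keep the upstream side long. Co-inject at about 10 ng/µL each with a fluorescent marker, and compare with each fosmid alone, a compact construct and marker alone, using at least three lines apiece. If only the mixture works, trim its ends and confirm that disrupting the receptor gene removes rescue.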